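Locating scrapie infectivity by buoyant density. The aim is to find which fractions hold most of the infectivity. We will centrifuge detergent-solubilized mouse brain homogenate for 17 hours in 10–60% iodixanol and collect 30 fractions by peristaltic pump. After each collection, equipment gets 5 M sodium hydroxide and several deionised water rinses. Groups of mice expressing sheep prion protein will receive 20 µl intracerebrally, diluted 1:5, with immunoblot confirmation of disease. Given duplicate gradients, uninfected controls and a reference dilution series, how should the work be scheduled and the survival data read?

The obvious reading is that the fractions giving the shortest survival contain the most infectivity. Schedule the uninfected gradients first, then the two infected gradients, collecting in the same direction and recording each fraction's density. Inoculate randomized groups and the reference dilution series in the same period, using mice matched for age and sex. Have observers who are blind to the fractions apply a fixed clinical endpoint, and allow follow-up well beyond the incubation time of the weakest reference dose that causes disease.

Record the attack rate and survival time for each group, counting only immunoblot-confirmed cases as scrapie and censoring unrelated deaths. Convert survival to relative dose using the reference curve, account for dilution and fraction volume, and plot each gradient separately against density. Where only some mice become ill, treat the fraction as near the detection limit and rely on the attack rate.

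Because prions adhere to surfaces and resist ordinary cleaning, carryover through the reused pump could in principle make a later fraction appear infectious. To move the peak, however, the residue would have to rival the richest fractions of a fresh gradient. Only a thin film remains after collection, and sodium hydroxide at 1–2 M, given adequate contact, already reduces prion infectivity by several orders of magnitude. Here it is used at 5 M and followed by repeated rinses. Any surviving trace could at most produce an occasional late case, which would contribute almost nothing to the total, since a substantial shortening of survival represents a tenfold or greater rise in dose.

The straightforward reading holds, and the cleaning is adequate for this aim. The fractions with the shortest survival and highest calculated doses, at matching densities in both gradients, are those that hold most of the infectivity.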